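When does a normal result prove that a component is unnecessary? Consider a mouse gene edited at the beginning of its coding sequence. Translation can probably restart further along, yielding protein that mass spectrometry misses. A healthy animal then says little about whether the protein is needed.

Or consider fibroblasts in which large T protein inhibits p53, a controller of DNA damage responses. Prolonged, heavy damage still induces p53's target genes, probably by activating enough of it, so the response cannot safely be credited to another pathway. Each inference fails because absence was never established.

**Worked case**

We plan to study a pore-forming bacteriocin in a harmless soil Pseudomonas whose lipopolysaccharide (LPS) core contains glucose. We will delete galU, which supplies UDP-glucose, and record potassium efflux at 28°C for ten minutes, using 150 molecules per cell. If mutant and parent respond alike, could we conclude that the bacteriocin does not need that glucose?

This argument also infers absence from an intervention, although a remnant may sustain a full response. The deletion corresponds to the edit or the inhibitor, and any surviving glucose-bearing LPS to the surviving protein. Because LPS vastly outnumbers the bacteriocin, a little could suffice, and we might discard the true receptor.

For this organism, that is only a suspicion. With colicin N in E. coli, however, ΔgalU releases potassium almost like wild type, probably through residual receptor, while the transferase mutants ΔwaaG and ΔwaaF do not respond. A supply deletion therefore cannot be assumed to mimic a transferase deletion, and growth assays can conceal the difference.

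Delete the transferase that attaches the glucose, and examine both mutants' LPS. Compare their drift-corrected initial efflux slopes with the parent's in at least three independent runs. If the glucose is required, the transferase mutant should match its untreated control. Call the sugar dispensable only if cells shown to lack it still respond.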